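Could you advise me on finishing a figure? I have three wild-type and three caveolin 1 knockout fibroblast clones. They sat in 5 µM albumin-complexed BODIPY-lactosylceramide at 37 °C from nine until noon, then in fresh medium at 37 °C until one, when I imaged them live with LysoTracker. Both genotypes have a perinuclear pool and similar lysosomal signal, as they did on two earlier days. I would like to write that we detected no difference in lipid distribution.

Your reading is appropriate. Matching images can be falsely reassuring when cells receive only a cold pulse and about 15 minutes of warming, since the slow caveolar route probably contributes little that early. Your cells had 3 hours of continuous lipid excess and a 1-hour chase, which are the conditions under which missorting is expected to show. Underexposure of that kind does not explain your result, so proceed with the ordinary analysis.

For every cell, calculate background-corrected BODIPY intensity in the LysoTracker mask divided by whole-cell intensity. Estimate accidental overlap by displacing one channel farther than the width of a punctum. Average within each clone, display the separate days, and give the genotype difference with a confidence interval, treating clones as the replicates.

State that you detected no difference in these cells under these conditions, and put the concentration and times in the legend. Laboratories have had mixed results with this phenotype, so it may not occur in every line. Check your own conclusion by confirming the knockouts and seeing whether the interval excludes a difference you would care about.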